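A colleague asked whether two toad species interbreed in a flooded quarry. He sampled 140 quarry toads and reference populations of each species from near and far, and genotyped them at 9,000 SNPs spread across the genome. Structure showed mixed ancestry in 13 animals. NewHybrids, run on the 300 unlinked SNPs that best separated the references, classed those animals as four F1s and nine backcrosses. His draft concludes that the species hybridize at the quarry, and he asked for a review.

The conclusion is sound. A hybrid share near a tenth deserves suspicion when it comes from about ten microsatellites. There, alleles can match in length through recurrent mutation, and a few chance matches can make a pure animal look mixed. These toads were typed at 9,000 SNPs, and their classes rest on hundreds of informative, unlinked loci. Chance sharing at a few sites cannot produce consistent mixed ancestry across so much of the genome. He has no need to retest the animals with another marker set or to call them putative.

He should finish the paper in the usual way. The methods should state the SNP filters, how the 300 loci were chosen, and the probability cutoff. The results should list each animal's ancestry proportion and class probability, and give the hybrid frequency as 13 of 140, or about 9%, with a binomial confidence interval. He can say that the species interbreed at the quarry and that the backcrosses show at least some F1s have reproduced. I recommend submitting it.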